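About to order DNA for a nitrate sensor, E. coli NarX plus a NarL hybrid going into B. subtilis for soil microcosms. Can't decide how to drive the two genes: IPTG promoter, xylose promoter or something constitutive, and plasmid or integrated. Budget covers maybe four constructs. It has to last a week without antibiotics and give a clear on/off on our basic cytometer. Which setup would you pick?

I'd integrate everything and drive both genes constitutively. Single-copy integrations should hold for a week without antibiotics and give tighter cytometer peaks than plasmids. Soil microbes will eat xylose, and IPTG is hard to keep uniform in a microcosm.

The main risk is expression level, because too much NarL hybrid can raise the off state and too little weakens the on state. I'd spend one construct on a tuning strain, with narX under an IPTG promoter and the hybrid under a xylose promoter. Run a grid of roughly 0 to 1 mM IPTG against 0 to 1% xylose, with and without 10 mM nitrate, then order three constitutive versions around the best levels. If you must order everything now, use a moderate SigA promoter such as a weakened Pveg, hold NarX constant, and try weak, medium and strong ribosome binding sites on the hybrid.

Integrate by double crossover at amyE, with terminators between units, Bacillus ribosome binding sites and a bright reporter such as sfGFP. Make sure the output promoter matches the hybrid's DNA-binding domain. Flank promoters with unique cloning sites so later swaps only cost oligos. If your cytometer can detect it, add a constitutive red marker to distinguish off cells from soil particles, bearing in mind that a 488 nm laser excites mCherry poorly.

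Use a sporulation-deficient host, such as a sigF mutant, since spores won't report, and check that it survives a week in your soil. Measure the soil's existing nitrate too, as it may already switch the sensor on.

If single copy proves too dim, strengthen GFP translation or integrate a second reporter copy before trying a plasmid.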